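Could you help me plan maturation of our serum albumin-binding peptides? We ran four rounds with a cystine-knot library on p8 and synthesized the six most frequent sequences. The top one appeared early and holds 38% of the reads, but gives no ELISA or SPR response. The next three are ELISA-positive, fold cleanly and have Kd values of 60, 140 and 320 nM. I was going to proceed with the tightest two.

Go ahead with those two. If your best hits were at tens of micromolar or worse, I would also keep the top clone, because p8 avidity can enrich an undetectably weak binder that makes an excellent parent. You already have well-folded peptides at 60 and 140 nM, so that detour is unlikely to repay the work.

Transfer both to monovalent p3, check that their ELISA signals exceed twice background, and softly randomize their binding loops. After selection, compare several folded descendants by SPR. The top clone can stay in the freezer.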